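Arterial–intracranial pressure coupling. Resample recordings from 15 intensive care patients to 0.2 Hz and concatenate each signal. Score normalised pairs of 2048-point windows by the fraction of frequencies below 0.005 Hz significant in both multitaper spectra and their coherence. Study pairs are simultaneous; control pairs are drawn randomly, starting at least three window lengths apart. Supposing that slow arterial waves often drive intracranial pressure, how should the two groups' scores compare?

A 2048-point window at 0.2 Hz lasts about 2.8 hours, so control windows start at least 8.5 hours apart. The band below 0.005 Hz contains about 51 frequency bins, representing periods longer than 200 seconds.

If the comparison were to mislead, one possible cause would be controls that retain real coupling because each signal resembles itself hours later. Similar spectra would not be enough, since the score also requires coherence, meaning a consistent relationship between the signals across tapers. A highly stable oscillation could survive the shift, but spontaneous slow waves wander in frequency and phase over minutes to tens of minutes. Daily rhythms and drift affect mainly the lowest few bins. Many random pairs will also come from different patients. To erase the contrast, much of the band would have to remain predictable for over eight hours, which is unlikely. Any small residue would raise control scores and make the comparison conservative.

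A step that the controls could not reveal is concatenation. At a join between patients, both pressures jump at the same instant, creating shared low-frequency power and coherence in simultaneous pairs but generally not in shifted ones. Controls would look clean while study scores were inflated. However, 15 continuous recordings have only 14 joins. With a few days per patient, these would affect roughly a few percent of windows, too few to mimic frequent coupling. Excluding windows that span joins or spliced gaps removes the issue.

Simultaneous pairs should therefore score clearly higher on average, with a larger tail of high scores, while controls cluster at or near zero. The distributions will overlap, because coupling is intermittent and the triple significance requirement is strict. The shifted pairs provide a reasonable estimate of chance hits, and the excess supports time-locked coupling, although the score alone does not establish which pressure drives the other.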